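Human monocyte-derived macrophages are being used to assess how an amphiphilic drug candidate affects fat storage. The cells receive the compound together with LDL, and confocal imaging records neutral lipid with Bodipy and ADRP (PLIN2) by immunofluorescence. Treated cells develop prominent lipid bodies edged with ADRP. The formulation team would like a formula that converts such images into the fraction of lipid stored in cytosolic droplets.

Begin with the route the lipid takes. LDL enters endolysosomes, where its cholesteryl esters are hydrolyzed. Released cholesterol can then be re-esterified and packed into droplets. An amphiphile may interrupt this route, and Bodipy stains neutral lipid at either end. The observed volume is therefore a sum of two possible pools.

ADRP would separate them if it outlined only droplets. However, in RAW264.7 cells given cholesteryl hemisuccinate-enriched LDL, it can ring lipid that other evidence places in endolysosomes. Whether it sits on them or on unresolved neighbors is unknown. Either way, counting rings can overestimate droplets. That evidence is narrow and results across labs are mixed, so test whether it applies to this drug and these cells.

The distinguishing feature must instead be the lysosomal membrane. A confocal slice through a filled endolysosome cuts that membrane on both sides of the lipid, giving two LAMP-2 peaks around a Bodipy core. The procedure follows from this geometry.

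1. Load for 24 to 48 hours with serum, monitoring viability. Include native LDL as a baseline and acetylated LDL as a droplet control, confirming that it yields droplets in these cells.
2. Image LAMP-2, ADRP and Bodipy together, so that each ringed body is itself tested.
3. Take profiles in single slices, with a ring threshold that leaves control droplets negative.
4. Sum each cell's volumes as D for ADRP without a LAMP-2 ring, L for a LAMP-2 ring alone, B for both markers, and U for unresolved or unmarked bodies.

With total Bodipy volume T = D + L + B + U, the droplet fraction is **D/T** and the endolysosomal fraction is **(L + B)/T**. Report B/T and U/T separately too. Counting ADRP alone wrongly adds B to the droplets.

Finally, check the predictions. Trapped lipid should lie within a bilayer by electron microscopy, retain LDL's linoleate-rich esters by mass spectrometry, and outlast droplets during a 96-hour chase.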